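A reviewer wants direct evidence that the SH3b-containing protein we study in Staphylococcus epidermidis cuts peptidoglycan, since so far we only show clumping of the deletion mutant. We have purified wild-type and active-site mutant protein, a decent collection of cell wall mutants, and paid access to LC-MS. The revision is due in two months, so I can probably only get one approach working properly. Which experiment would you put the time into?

I would digest purified S. epidermidis peptidoglycan with your wild-type and active-site mutant proteins and analyse the products by LC-MS. That directly demonstrates cleavage and can identify the bond, using proteins you already have.

Book the instrument now and spend the first two weeks preparing sacculi from exponential cells of your parent strain. Boil them in 4% SDS, wash thoroughly, break them with beads, and treat with nucleases and trypsin. Keep half as they are, and remove teichoic acids from the rest with 48% hydrofluoric acid for 48 hours at 4 °C if your lab is trained and equipped for it, or otherwise with 1 M HCl for four hours at 37 °C. Test both preparations in parallel, because stripping can make staphylococcal walls more digestible, but some hydrolases need the wall polymers. Residual SDS spoils both digestion and MS, so do not skimp on washing.

Start with about 0.5 mg peptidoglycan and 1 to 5 µM protein in 100 to 200 µL overnight at 37 °C, alongside mutant protein and buffer controls. Before paying for runs, try pH 5.5 to 8 and follow turbidity, with lysostaphin or mutanolysin as a positive control. Avoid EDTA, and include a little zinc for a predicted M23 or zinc amidase domain, or calcium and DTT for CHAP. Proceed even if turbidity barely changes, because cell separation enzymes may cut sparingly.

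Heat inactivate and split each reaction. Analyse the supernatant of one half directly, and digest the other with mutanolysin to reveal cuts that release nothing soluble. Reduce with borohydride and run on C18 with MS/MS. Aim for a pilot by week four, then three replicates. Products appearing only with wild-type protein are your evidence.

If the pilot is negative on both preparations, try mutanolysin-solubilised material. Use your cell wall mutants only if the substrate seems to be the obstacle. Choose a poorly cross-linked one in the same background (more monomers relative to oligomers by LC-MS), since a looser network may fall apart after fewer cuts. That may not hold for your enzyme, so run parental walls alongside. Should LC-MS stall, Remazol Brilliant Blue dye release with the same controls is a good fallback, though it will not identify the bond. I would not rely on a zymogram, since binding alone can mimic clearing.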